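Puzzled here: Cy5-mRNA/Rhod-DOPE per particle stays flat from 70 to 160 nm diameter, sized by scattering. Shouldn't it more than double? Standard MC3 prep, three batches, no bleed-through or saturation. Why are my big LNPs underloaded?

Your big LNPs probably aren't underloaded. Rhod-DOPE premixed into MC3 particles scales with volume, as mRNA does, so a flat ratio is what you'd expect.

The 2.3-fold rise you expected assumes that Rhod-DOPE stays at the surface with DSPC. But the dye is anionic and MC3 is cationic during acidic mixing, so it is probably captured inside along with the RNA. Both signals then rise about 12-fold between 70 and 160 nm, and their ratio stays constant. To report area, use a labelled PEG-lipid, which should give the rise you expected.

You can check the scaling with your existing data by plotting each channel separately against diameter on log-log axes:

- If both slopes are near 3, loading per volume is constant and there is nothing to fix. This is my bet.
- If both are nearer 2, check the size calibration first. Diameters from scattering intensity depend on refractive index, so polystyrene or silica standards need correcting for LNPs. With evanescent illumination, also correct for the decaying field, which dims large particles. If the slopes hold up, surface-enriched dye with less mRNA signal per volume becomes plausible. Halve the labelled mRNA fraction to test for Cy5 quenching before calling that underloading.

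Fit only the range where both channels are comfortably above threshold, since missing dim particles flattens the slopes. Count the Cy5-negative particles separately in each size bin too, because gating on double positives hides empty ones.

For actual copy numbers, divide each particle's Cy5 signal by that of a single free Cy5-mRNA at the same settings, correcting for any unlabelled fraction. If the slopes are near 3, you can report that mRNA content scales with particle volume at a constant mRNA-to-dye ratio across three batches.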